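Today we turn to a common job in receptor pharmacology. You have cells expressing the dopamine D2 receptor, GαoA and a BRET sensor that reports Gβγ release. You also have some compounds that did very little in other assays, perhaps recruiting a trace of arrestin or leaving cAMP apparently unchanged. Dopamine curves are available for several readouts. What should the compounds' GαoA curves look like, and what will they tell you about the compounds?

Start by comparing dopamine's potency across your readouts, because that tells you what height to predict. If it is tens of times more potent at GαoA than in GRK2 recruitment, with an EC50 of a few nanomolar, predict 95-100% of its maximum even for your weak agonists. You will be tempted to compromise on something like 60%. But spare receptors allow feeble activation to saturate this sensor, and that compromise can miss by 30 points or more.

Next, test up to about 10 µM, since weak agonists gain less potency between assays than dopamine does. Let the fitted maximum float, and include aripiprazole. If that known partial agonist matches dopamine, height cannot rank efficacy. Do check this yourselves, because results differ between laboratories, and lower expression, earlier reads or native tissue may bring partial responses back.

Then rank efficacy with something less amplified, such as Gαi1 activation or arrestin recruitment. Use one time point throughout, since binding kinetics can imitate bias. Keep GRK2 levels controlled, since extra GRK2 boosts arrestin recruitment.

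For bias, fit each pathway globally to the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n].

Here A is concentration, τ is efficacy and KA is the functional dissociation constant. All agonists share the system maximum Em and slope n. With a slope of one, the fractional plateau is τ/(1 + τ), so raising efficacy from 10 to 100 moves you only from 91% to 99%.

Finally, subtract dopamine's log(τ/KA) from each compound's, and compare those differences between pathways. Only a significant difference supports bias, and you should check it against a second G protein. A full GαoA curve beside a small arrestin curve can be perfectly unbiased. If a response is undetectable, report that bias could not be quantified.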